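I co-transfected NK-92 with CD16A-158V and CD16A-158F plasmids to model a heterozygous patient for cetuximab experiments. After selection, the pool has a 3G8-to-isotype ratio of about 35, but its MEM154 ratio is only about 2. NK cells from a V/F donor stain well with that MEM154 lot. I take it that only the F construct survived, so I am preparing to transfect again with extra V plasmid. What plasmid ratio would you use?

Leave the plasmid ratio alone until you know what the pool expresses. Even an NK-92 line carrying only V can give numbers like yours. Such lines generally show far less surface CD16 than donor NK cells, which probably explains why MEM154 can struggle while 3G8 remains convincing. Your heterozygous donor is therefore no test of whether V would be visible in the pool.

First, prepare cDNA and amplify the region containing residues 48 and 158. Process parental cells too, since they retain endogenous FCGR3A, and include a no-reverse-transcriptase control.

Next, deep-sequence the product and calculate the V share as V reads divided by the sum of V and F reads. Co-transfection need not give equal proportions. Transfect again only if that share is unsuitable for your model.

Until then, describe the pool as 3G8-positive with unknown variant composition. Your staining ratios cannot be judged against a fixed cutoff. MEM154 becomes useful support only if verified V-only and F-only NK-92 lines, cultured identically and with roughly your 3G8 signal, are reliably distinguishable.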